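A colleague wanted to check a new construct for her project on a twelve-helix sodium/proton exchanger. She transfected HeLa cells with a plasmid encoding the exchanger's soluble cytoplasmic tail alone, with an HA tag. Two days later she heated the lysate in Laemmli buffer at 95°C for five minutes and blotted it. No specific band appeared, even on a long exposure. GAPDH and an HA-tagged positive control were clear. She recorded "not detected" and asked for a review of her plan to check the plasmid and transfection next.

An empty lane in a transporter project makes sample temperature worth a moment's thought. Very hydrophobic multipass proteins can aggregate when heated in SDS, and even 37°C may cost them their band. Such targets deserve a room-temperature preparation before other troubleshooting. Her construct, however, encodes only the soluble tail and contains none of the membrane helices. Heating to 95°C is appropriate for it, and there is no reason to delay her plan for an unheated repeat.

She should proceed in the ordinary order.

1. Sequence the insert and its junctions. A fragment taken from the end of a gene needs its own start codon in a suitable context, and the tag must be in frame with no intervening stop.
2. Repeat the transfection with a fluorescent reporter included. GAPDH shows that lysate was loaded, but it says nothing about whether DNA reached the cells.
3. Compare the fragment's predicted mass with the range retained on the blot. If it is small, use a higher-percentage gel, a 0.2 µm membrane and a shorter transfer, and inspect the membrane with a total protein stain.
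4. Prepare the new lysate with protease inhibitors and heat it as before. Load equal amounts of transfected and untransfected samples, and keep the HA-positive control to confirm that detection works.
5. If the lane remains empty, measure the transcript by RT-PCR with construct-specific primers. Use DNase-treated RNA and a control without reverse transcriptase, because leftover plasmid can give a misleading product.
6. If the transcript is present, look for the tag by immunofluorescence and consider rapid turnover, since isolated domains are sometimes unstable. A brief proteasome inhibitor treatment beside a vehicle control can test that possibility.

Her record of "not detected" is a fair reading of this blot, and she can send the plasmid for sequencing today.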